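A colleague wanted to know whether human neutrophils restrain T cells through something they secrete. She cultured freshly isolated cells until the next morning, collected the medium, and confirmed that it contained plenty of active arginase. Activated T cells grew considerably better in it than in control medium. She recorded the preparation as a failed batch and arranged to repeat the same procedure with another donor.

Another donor will probably give the same answer, because the harvest time favors stimulation. A small factor that promotes T cell division leaves neutrophils within minutes, and arginase generally overtakes it only after 48 to 72 hours of conditioning. Finding active enzyme does not show that arginine has run out. She should keep her result and compare 30-minute, 24-hour, 48-hour and 72-hour supernatants at 2.5 million cells/ml, with and without arginase inhibition throughout, measuring the remaining arginine. The timing is not widely replicated, so that series should decide her collection day.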